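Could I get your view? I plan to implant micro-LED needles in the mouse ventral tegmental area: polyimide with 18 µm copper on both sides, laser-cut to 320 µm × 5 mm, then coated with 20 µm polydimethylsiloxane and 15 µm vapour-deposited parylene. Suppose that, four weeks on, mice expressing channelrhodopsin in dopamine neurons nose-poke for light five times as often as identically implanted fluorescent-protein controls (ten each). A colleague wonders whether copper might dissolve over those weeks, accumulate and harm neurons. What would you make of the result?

A fivefold difference reads as dopamine neuron stimulation reinforcing the nose-poke. Could copper undo that? Bare copper does corrode in tissue and is toxic to neurons, but fluid has to reach it and ions have to get out. You coat after laser cutting, so the cut edges are covered too. The silicone is fairly permeable to water vapour, but 15 µm of conformal parylene is a good ion barrier, and four weeks is a modest demand on it. A serious breach would also tend to show up as leakage current or a failing LED.

Suppose a little escaped through a pinhole anyway. Both groups carry the same implant, so both would be exposed. And injuring dopamine neurons near the tip should weaken responding for light. I can't see how it would make only the channelrhodopsin mice work five times harder, which itself requires a functioning population of those cells within reach of the LED.

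So the obvious reading holds: activating ventral tegmental dopamine neurons is reinforcing, and your probes drive them effectively at four weeks.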